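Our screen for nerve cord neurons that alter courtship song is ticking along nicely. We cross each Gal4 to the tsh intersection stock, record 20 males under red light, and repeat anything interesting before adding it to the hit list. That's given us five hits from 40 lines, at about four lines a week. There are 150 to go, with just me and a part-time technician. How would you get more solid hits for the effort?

I'd halve the first pass to ten males and let your repeat supply the rigour. If recording is the bottleneck, that could cut 38 weeks to nearer 20, at the cost of some subtle hits.

1. Subsample your existing recordings first, choosing a lenient cutoff that reliably recovers your five hits.
2. Compare light-on and light-off periods within each male to reduce noise, and automate scoring.
3. Prioritise lines with sparse wing neuropil expression in published images, such as FlyLight's.
4. Confirm with 20 males from a fresh cross, alongside same-day empty-driver controls. Image a few brains and cords from each confirmed hit, since tsh intersections can leave brain cells labelled with some drivers. List any as possible contributors until tested separately.

If crosses are what limit you, keep 20 males and have your technician bulk-collect intersection stock virgins for weekly batches. Either way, include a known hit in each batch to catch bad retinal or lighting.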